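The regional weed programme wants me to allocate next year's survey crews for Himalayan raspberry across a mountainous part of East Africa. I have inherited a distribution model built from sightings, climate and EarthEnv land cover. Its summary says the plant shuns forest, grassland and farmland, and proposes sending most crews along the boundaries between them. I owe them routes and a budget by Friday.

The whole budget rests on that boundary claim, so I need to test it first. EarthEnv values partly record how well several maps agree. Where they conflict, no class scores highly, and a plant growing there appears to shun everything. I could be sending crews to boundaries that don't exist.

I'll build a raster of the maximum class value per pixel, using every land class, whether modelled or not, and no open water. I'll lay it beside the suitability map and see whether sightings fall lower on it than background points do. There is no standard threshold. Steep, cloudy districts deserve the closest look because they are often mapped poorly.

If the priority sites score low, I won't commit to boundary routes. The first budget item will be independent, finer imagery or reconnaissance visits, to learn whether those sites are patchworks, vegetation outside the legend or mislabelled stands. The plant might really favour edges, and this check cannot measure the bias.

I'll also refit with climate only, then with canopy structure replacing land cover. Similar AUC values can hide different maps, so I'll compare predicted area and overlap, and keep routes provisional wherever the versions differ.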